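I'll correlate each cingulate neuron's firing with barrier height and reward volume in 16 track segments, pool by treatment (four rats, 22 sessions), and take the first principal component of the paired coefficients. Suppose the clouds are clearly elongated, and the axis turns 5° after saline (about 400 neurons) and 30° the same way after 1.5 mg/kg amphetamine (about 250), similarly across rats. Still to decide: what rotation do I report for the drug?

The first principal component follows the long axis of the cloud of paired coefficients, so its angle describes how barrier and reward tuning go together across neurons. That direction depends on the shape of the cloud. Adding neurons makes the estimate more precise, but does not systematically turn it one way or the other.

Could having 250 neurons against 400 create the difference? It would matter if the clouds were nearly round, because the axis could then swing widely by chance, especially in the smaller sample. These clouds are clearly elongated. As a rough illustration, if the long axis has twice the standard deviation of the short one and each neuron counts as one independent point, the standard error of an angle is about 2.4° with 250 neurons and 1.9° with 400. Dependence between neurons would widen both, but the imbalance itself costs only about a quarter more uncertainty. It cannot plausibly account for a 25° gap that appears similarly across the rats, and there is no reason to discard saline neurons to match the counts.

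I will report a rotation of about 25° attributable to 1.5 mg/kg amphetamine, which is the 30° after drug minus the 5° in the same direction after saline. I will give both raw rotations, state the direction relative to the barrier and reward axes, and show the four rats' individual differences with an interval that respects clustering by rat.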